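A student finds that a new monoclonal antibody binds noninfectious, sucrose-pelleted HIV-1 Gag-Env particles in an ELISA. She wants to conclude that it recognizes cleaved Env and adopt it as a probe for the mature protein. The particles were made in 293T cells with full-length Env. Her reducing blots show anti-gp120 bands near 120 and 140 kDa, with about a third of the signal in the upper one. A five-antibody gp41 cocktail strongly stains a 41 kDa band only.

**1. Does the ELISA establish recognition of cleaved Env?**

It does not, because the upper band is probably gp160. Precursor can run at 140 kDa and escape a cocktail that readily detects free gp41. In that case, lower/(lower + upper) puts cleavage at roughly two-thirds, and the uncleaved third could account for all the binding.

**2. How should she identify that band?**

She should blot with an antibody to the membrane-proximal external region, such as 2F5 at 2 µg/ml, having verified its epitope in her strain. Env-free particles should be negative, and a similar quantity of known gp160 must be detectable. Specific upper-band staining without lower-band staining favors precursor, however faint. Supporting signs are anti-gp120 products near 60 and 90 kDa after complete PNGase F digestion of denatured, reduced material, and GNA lectin preferring the upper band. These checks matter because the cocktail effect is thinly documented.

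**3. What can she conclude if they agree?**

Her antibody binds a preparation that probably contains both forms, some perhaps on vesicles. Before adopting the probe, she must test cleaved and uncleaved Env separately.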